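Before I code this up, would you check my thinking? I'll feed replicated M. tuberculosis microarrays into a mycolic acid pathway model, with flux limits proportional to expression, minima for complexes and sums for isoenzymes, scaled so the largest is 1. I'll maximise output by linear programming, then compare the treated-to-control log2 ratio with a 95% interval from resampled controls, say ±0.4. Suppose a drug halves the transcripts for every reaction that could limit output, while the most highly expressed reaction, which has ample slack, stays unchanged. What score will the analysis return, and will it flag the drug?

The calculation begins with the bounds. Halving the relevant transcripts halves a single-gene bound, the minimum for a complex and the sum for a set of isoenzymes, provided expression is entered on a linear scale. The steady-state constraints are linear and homogeneous, so halving every bound that could limit output halves the maximum output. The control solution divided by two remains feasible, and no reaction with ample slack can raise the optimum.

Scaling could undermine this. If the largest value also halved, dividing each sample by its own maximum would erase the change. Here the most highly expressed reaction is unchanged, so treated and control samples have the same divisor and the halving survives intact. A fixed uptake limit could also blunt the response if it were binding, but in the stated case the limiting bounds all come from expression.

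A further concern is that enzyme capacity need not be proportional to mRNA. Protein persistence, translational control and spare capacity could all make the real flux change differ from the prediction. That matters when interpreting a hit biologically, but it cannot alter what this code returns, because proportionality is built into the model. Even under a different mapping, with capacity proportional to expression raised to some power, that power would have to fall below 0.4 to bring the score inside the stated interval. Such a compression would also narrow an interval recomputed from the controls, so the flag would probably survive.

The analysis will therefore return log2(0.5) = −1, apart from measurement noise. This lies well outside ±0.4, which corresponds to output ratios of about 0.76 to 1.32, so the drug will be flagged as a predicted inhibitor of mycolic acid synthesis. The reasoning is sound, and this scenario would make a useful unit test for the code.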